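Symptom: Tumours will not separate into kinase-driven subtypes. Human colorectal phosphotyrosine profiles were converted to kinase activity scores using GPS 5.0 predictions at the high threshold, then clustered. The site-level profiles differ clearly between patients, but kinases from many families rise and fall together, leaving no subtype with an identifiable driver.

Likely cause: The scores may reuse the same substrates. Tightening GPS 5.0 tyrosine predictions increases overlap across families, possibly because well-studied sites score best for many kinases.

Fix: Rebuild sets of known phosphotyrosines at 15%, 9% and 4% false-positive rates. Count kinases whose shared sites make up at least half of their union with another kinase. Recluster using the rate that minimises this count with adequate coverage, probably 15%, and merge kinases that still overlap. Check the suspected bias by asking whether widely catalogued sites receive more kinases at 4%.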